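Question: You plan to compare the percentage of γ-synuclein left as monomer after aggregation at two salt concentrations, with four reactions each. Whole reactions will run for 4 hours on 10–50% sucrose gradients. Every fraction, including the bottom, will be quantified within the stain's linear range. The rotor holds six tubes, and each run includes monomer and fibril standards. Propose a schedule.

Model answer: Saturated bands are the obvious worry, but all measurements fall within the linear range.

A subtler issue is that sorting by one property lumps together whatever shares it. On a blot, an unrelated protein matching the size of RUFY1's short form inflates the apparent amount of RUFY1. Here, dense oligomers may well accompany fibrils into 50% sucrose, so measuring either would require first pelleting fibrils in plain buffer at 100,000g for 30 minutes.

However, only monomer is wanted. Calling an oligomer a fibril changes neither the monomer zone nor the total. Load the whole reactions as planned in two 4-hour runs, each holding both standards and two reactions from each salt concentration.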